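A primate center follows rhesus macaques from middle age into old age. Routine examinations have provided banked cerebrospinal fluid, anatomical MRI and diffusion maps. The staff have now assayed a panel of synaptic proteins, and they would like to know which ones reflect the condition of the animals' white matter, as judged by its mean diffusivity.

Include ventricular volume, corrected for head size, in each protein's model before giving it a biological reading. To see why, imagine monkeys with equally healthy synapses and axons but different ventricles.

If an amount Q of protein mixes into a fluid volume W, its concentration is Q/W. A small fractional expansion x changes that concentration by a fraction of about −x.

Suppose the expansion also adds a fluid share kx to white matter voxels. Fluid has about four times the diffusivity of tissue, so measured diffusivity rises by a fraction of about 3kx.

Dividing these changes gives a relative slope of −3k, with no damage at all. An anisotropy cutoff admits mildly mixed voxels, and white matter volume does not measure x, so neither reliably helps.

To hold expansion constant, regress ventricular on intracranial volume and standardize the residual. Add it to diffusivity ~ protein + age + sex for each protein and region, using the same animals. Present both coefficients with confidence intervals.

This simplified argument has only modest support, from humans, so let the refit show whether it matters in macaques. Substantial shrinkage means the association cannot be distinguished from enlargement, which may itself reflect real tissue loss.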